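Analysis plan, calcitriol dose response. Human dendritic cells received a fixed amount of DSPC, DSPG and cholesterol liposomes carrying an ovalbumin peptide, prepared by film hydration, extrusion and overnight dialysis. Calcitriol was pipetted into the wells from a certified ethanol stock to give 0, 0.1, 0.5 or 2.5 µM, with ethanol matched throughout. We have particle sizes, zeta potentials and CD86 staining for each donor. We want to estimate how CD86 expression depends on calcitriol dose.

Nominal concentrations will serve as the doses. They would mislead if calcitriol had been dried into the lipid film, because DSPC and cholesterol vesicles of either charge keep only about 2% through extrusion and dialysis, against about 60% for DOPC vesicles. Here the drug went straight into the wells and passed through neither step, so no loading correction or change of lipid is needed. We will calculate each dose as stock concentration × added volume / final well volume, and compare CD86 across doses with donor as a blocking factor.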